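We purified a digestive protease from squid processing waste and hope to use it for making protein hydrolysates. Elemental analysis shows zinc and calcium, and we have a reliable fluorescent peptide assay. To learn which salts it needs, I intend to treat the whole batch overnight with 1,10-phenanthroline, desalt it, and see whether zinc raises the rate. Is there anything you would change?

You are committing the whole batch to one chelator without knowing whether this enzyme can recover from it. Many zinc proteases recover from phenanthroline, but the collagenase T peptidase domain, which also binds both metals, can stay impaired whether given zinc, calcium or both. After EDTA, it recovers when given the two together. Labs' results are mixed, and your protease may differ, so run a pilot.

Hold three small aliquots overnight at 4 °C with 10 mM EDTA, 10 mM phenanthroline or no chelator, matching any solvent. Desalt, then split each four ways: no metal, zinc, calcium and both. Start with 10 µM ZnCl₂ and 10 mM CaCl₂ for 30 minutes. That zinc level suits 250 mM Tricine, which binds zinc, so retitrate it in other buffers.

Assay replicates in matching buffers, divide by the rate of the mock given both metals, and choose the chelator that allows better recovery. A few-fold rise from a clearly active baseline can be a success. Failed rescue after one chelator does not exclude a zinc requirement.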